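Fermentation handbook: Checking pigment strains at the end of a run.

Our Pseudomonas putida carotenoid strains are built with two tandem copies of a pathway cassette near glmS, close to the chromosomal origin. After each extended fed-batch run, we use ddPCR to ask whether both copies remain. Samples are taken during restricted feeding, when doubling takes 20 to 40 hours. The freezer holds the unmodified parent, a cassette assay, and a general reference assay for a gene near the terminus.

A hasty cassette/terminus ratio could pass a culture that is losing copies. Partly replicated chromosomes contain extra DNA near the origin, so a population averaging 1.4 cassettes could read about 2. Slow feeding is no safeguard, because replication may still occupy much of each doubling.

1. Use a single-copy reference within about 10 kb of the cassette target. This matters most, because neighbors are replicated almost together and the bias cancels. It must lie outside the repeats and integration sequences, and be absent from the vector, so that it stays single-copy.

2. Grow replicate parent cultures and harvest them at the same feeding stage. Do not substitute an old flask, since age does not guarantee that replication has finished.

3. Digest the DNA with an enzyme that cuts between the repeats but outside all amplicons. Linked copies would otherwise share a droplet and count as one.

4. Duplex the cassette and neighbor assays. Calculate λ = −ln(negative droplets/total droplets) for each channel, which allows for multiply occupied droplets. Report λ_cassette/λ_neighbor.

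5. In the parent, measure the native insertion site against the neighbor. This establishes what one copy looks like. Provisionally expect 1.0–1.2, with more scatter when template is scarce.

6. Measure neighbor/terminus in both strains. This reveals the actual bias, which a calculation from assumed fork speeds can badly underestimate. Values around 1.5 are plausible even in slow growth, but the evidence is limited and your controls decide.

7. If you need to use a cassette/terminus result, divide it by neighbor/terminus from the same extract. Never apply a fixed factor, because the bias may change between harvests.

8. Pass cultures whose cassette/neighbor ratio is twice the single-copy baseline, within the scatter of your controls. Investigate reproducible departures by PCR across the whole locus or by sequencing, since a count alone does not establish structure.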